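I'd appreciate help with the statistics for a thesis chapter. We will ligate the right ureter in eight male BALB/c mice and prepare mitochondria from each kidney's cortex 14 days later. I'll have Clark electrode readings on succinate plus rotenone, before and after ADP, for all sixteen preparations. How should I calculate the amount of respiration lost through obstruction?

Most people would run a paired test against the left kidney, but that will understate your loss. Mitochondria from that unobstructed side also lose about half their ADP-stimulated respiration on succinate, although some other measures look normal. Shared losses cancel, so even identical readings would not show that either kidney was healthy.

Add sham-operated mice and harvest their right kidneys on day 14. Compare sham, unobstructed and obstructed groups for every endpoint, checking the unobstructed side against sham each time. In your chapter, report the loss as sham minus obstructed.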